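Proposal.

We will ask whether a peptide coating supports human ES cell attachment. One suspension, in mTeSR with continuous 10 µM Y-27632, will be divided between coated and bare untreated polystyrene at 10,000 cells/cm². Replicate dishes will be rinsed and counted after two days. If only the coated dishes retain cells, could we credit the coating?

Review. Unequal starting viability is no concern, because both groups come from one suspension. The design does rely on a surface staying nonadhesive in the presence of a drug that alters adhesion, and such combinations can make a negative control sticky. With this inhibitor, sparse human ES cells attach to bare polystyrene and self-renew separately, their junctions weakened. That attachment, however, requires fibroblast-conditioned medium, which probably supplies attachment factors.

Your medium is mTeSR, in which the cells fail to attach to untreated plastic even with 10 µM inhibitor. The bare dishes are thus a sound negative control. Rinse and count as proposed, and if only coated dishes retain cells, conclude that the coating supports attachment in this medium.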